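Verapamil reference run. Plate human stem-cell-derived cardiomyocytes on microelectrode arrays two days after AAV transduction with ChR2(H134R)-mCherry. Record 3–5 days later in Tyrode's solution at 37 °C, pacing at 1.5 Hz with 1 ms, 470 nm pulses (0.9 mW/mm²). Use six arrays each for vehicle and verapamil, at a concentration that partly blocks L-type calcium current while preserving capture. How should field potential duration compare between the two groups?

Field potential duration runs from the depolarization spike to the repolarization wave and tracks action potential duration. L-type calcium current sustains the plateau, so partial block lets outward currents repolarize the cells sooner. Verapamil also blocks hERG potassium channels, which pushes the other way, but in these cells the calcium effect normally dominates. Pacing both groups at 1.5 Hz removes differences due to beating rate.

Could current through ChR2 linger and alter repolarization? It would need to remain substantial late in the action potential. The H134R variant closes with a time constant of roughly 10–20 ms, so after a 1 ms flash its current is essentially gone within several tens of milliseconds, whereas repolarization comes at roughly 200–400 ms. The channel also reverses near 0 mV and passes little current at early plateau voltages. Any small early contribution is shared by the vehicle arrays, which receive the same construct and light, so it will not change the comparison.

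With capture preserved, durations can be compared directly across the six arrays per group, without rate correction. The size of the difference will depend on the degree of calcium block. Field potential duration should be shorter with verapamil than with vehicle.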